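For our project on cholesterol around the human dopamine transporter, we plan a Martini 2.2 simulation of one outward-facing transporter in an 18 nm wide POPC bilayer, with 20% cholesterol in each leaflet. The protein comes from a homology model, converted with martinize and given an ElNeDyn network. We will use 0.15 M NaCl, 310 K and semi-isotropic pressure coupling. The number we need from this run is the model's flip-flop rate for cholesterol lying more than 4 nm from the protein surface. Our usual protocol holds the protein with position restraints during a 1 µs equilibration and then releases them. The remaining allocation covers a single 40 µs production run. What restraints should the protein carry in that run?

The quantity you need belongs to lipid well away from the transporter, so first see how much of that lipid there is. A protein roughly 3 nm in radius, plus your 4 nm margin, excludes about 150 of the patch's 324 square nanometers. That leaves around half the area and on the order of a hundred cholesterol molecules. With Martini cholesterol flipping on roughly microsecond timescales, 40 µs should supply ample events.

Releasing position restraints presumes that the protein can hold its shape without them. A bare Martini protein cannot be trusted to do so, but yours has an ElNeDyn network, which should preserve the outward-facing fold. Errors in the homology model could alter particular cholesterol binding sites, yet they should have little influence 4 nm away.

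Would keeping the protein pinned offer anything? It would simplify the distance calculation, but you can recenter the trajectory afterwards and measure from the protein in each frame. Diffusion and rotation do not bring it closer to its periodic copies in any important way in a box this wide. Pinning could also prevent it from settling to its preferred tilt and depth, slightly straining the surrounding membrane. There is no benefit here to justify that risk.

The more relevant concern lies in cholesterol itself. Its Martini 2.2 geometry uses tightly coupled constraints, which loose solver settings can fail to converge at ordinary time steps. That can drain heat from cholesterol and bias a temperature-sensitive rate. Restraining the protein would do nothing to correct this.

Follow your usual protocol, releasing the position restraints after equilibration and keeping only the elastic network for production. As one precaution, use tighter constraint settings, such as LINCS order eight with two iterations at 20 fs, and confirm during equilibration that cholesterol and POPC have matching temperatures. I am confident about the restraint choice and expect the distant flip-flop rate to be well sampled for this model.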